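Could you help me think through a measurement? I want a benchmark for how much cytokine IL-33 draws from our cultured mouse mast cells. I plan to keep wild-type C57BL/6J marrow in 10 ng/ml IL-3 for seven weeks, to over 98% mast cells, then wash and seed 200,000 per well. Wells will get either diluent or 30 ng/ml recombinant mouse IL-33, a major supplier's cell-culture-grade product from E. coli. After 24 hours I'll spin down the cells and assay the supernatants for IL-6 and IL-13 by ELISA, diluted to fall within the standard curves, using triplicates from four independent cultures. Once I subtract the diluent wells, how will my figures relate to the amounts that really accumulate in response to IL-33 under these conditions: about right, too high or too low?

The obvious reading is that your figures will be about right. These mast cells respond strongly to IL-33, the diluent wells account for basal release, and an ELISA read within its standard curve measures what has accumulated.

What could undo this is endotoxin from the E. coli product, since mast cells carry TLR4 and the diluent would not control for it. However, cell-culture-grade cytokines are typically specified at below 0.1 to 1 endotoxin unit per microgram. At 30 ng/ml, that means at most about 0.03 units/ml, or roughly 3 pg/ml of LPS. These cells generally need nanograms per millilitre to release appreciable cytokine, which is hundreds of times more, while your IL-33 dose is a strong stimulus. Any endotoxin contribution would be lost in the variation between your cultures.

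The obvious reading therefore holds. Once corrected for dilution, your subtracted values will be about right for the IL-6 and IL-13 that accumulate over 24 hours in response to IL-33.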